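A method that depends on one property of its target will overlook any form lacking that property. Autometallography, for example, is an extremely sensitive stain for metals, yet unstained brain sections often contain silver or mercury when examined by mass spectrometry. The stain probably develops only certain inorganic deposits and leaves other chemical forms unseen.

Similarly, photoelectron spectroscopy follows excited molecules by knocking electrons out with light. It can skip an intermediate state altogether, possibly because that state needs more energy than the pulse delivers. The physics differs, but in each case a change of form passes for absence.

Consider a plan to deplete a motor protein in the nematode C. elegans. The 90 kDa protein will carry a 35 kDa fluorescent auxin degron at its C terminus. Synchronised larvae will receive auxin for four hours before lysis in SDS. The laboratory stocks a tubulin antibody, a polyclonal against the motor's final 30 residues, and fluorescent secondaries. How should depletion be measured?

The protein is being altered exactly where the available reagent recognises it. When recognition depends on so small a region, alteration can erase the signal while the material stays. The fusion could thus be another unstained deposit or skipped state, and unaffected worms would appear fully depleted.

A tail serum can fail completely on a denatured fusion that retains every native residue, probably because binding needs the free terminus. The evidence is limited, so treat this as a suspicion to test. Obtain an antibody against a distant region, and use both on replicate blots of parental, untreated tagged and treated tagged worms. Accept only an antibody showing a band near 125 kDa in untreated tagged animals. Then calculate depletion as 1 − (treated/untreated), using tubulin-normalised signals in the linear range.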